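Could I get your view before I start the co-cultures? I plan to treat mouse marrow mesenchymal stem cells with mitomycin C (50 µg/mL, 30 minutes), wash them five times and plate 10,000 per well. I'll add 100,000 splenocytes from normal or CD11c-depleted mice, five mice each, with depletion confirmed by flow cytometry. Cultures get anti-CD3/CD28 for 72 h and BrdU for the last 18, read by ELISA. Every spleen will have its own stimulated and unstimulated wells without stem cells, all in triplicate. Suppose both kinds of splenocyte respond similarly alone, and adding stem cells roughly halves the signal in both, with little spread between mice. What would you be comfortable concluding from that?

Comparing each spleen with itself cancels most differences in responsiveness and T-cell content. It does not cancel anything that enters only with the stem cells, and mitomycin C is the obvious candidate because carryover would inhibit both splenocyte preparations equally. Inhibition over three days would need roughly tens of nanograms per millilitre or more. Five washes, each leaving perhaps 5%, reduce 50 µg/mL to well below 1 ng/mL. Ten thousand cells occupy only a few tens of nanolitres and would hold roughly a nanogram or two of free drug before washing, most of which then diffuses out or reacts. Carryover is therefore unlikely to explain a halving.

The stem cells could also contribute BrdU signal that is absent from the comparison wells. However, they are arrested and outnumbered tenfold at plating, and any incorporation would make suppression look slightly smaller in both groups. A well containing only stem cells would measure this, but it cannot account for the decrease.

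Finally, depletion is never complete, and a few remaining CD11c-positive cells might suffice. They would have to deliver the entire effect despite a large fall in number, which is less likely than suppression by another route. Anti-CD3/CD28 largely bypasses antigen presentation, consistent with the similar responses without stem cells, so the assay says little about settings where dendritic cells drive activation.

It is reasonable to conclude that these stem cells, at a 1:10 ratio, roughly halve anti-CD3/CD28-driven splenocyte proliferation as measured by DNA synthesis, and that this does not require a normal complement of CD11c-positive cells. The result does not identify the suppressive mechanism or exclude a role for those cells in antigen-driven responses or in the living animal.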